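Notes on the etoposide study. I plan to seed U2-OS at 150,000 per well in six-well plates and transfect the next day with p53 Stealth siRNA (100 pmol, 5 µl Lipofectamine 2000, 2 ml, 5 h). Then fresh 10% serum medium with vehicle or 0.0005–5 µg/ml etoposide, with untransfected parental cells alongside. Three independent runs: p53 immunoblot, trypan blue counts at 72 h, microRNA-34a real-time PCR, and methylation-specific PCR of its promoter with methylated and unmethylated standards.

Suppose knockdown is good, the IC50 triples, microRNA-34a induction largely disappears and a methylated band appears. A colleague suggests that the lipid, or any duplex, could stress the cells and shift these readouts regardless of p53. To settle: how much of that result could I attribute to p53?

Your knockdown cells differ from the parentals in having received both lipid and duplex, so the question is what those can do alone. Five hours with 5 µl Lipofectamine is an ordinary exposure for U2-OS. It can briefly slow growth, which protects against etoposide, but tripling the IC50 would probably need sustained slowing, obvious in your vehicle counts. Membrane damage would tend to sensitise cells, and stress would tend to activate p53 and raise microRNA-34a, both opposite to your result. The medium change also leaves little lipid to bind the drug.

The duplex is at 50 nM, where off-target silencing is possible. However, Stealth chemistry reduces sense-strand activity and innate immune stimulation, and an unrelated effect would have to mimic two expected consequences of p53 loss. That is unlikely when p53 is demonstrably depleted and microRNA-34a is its direct target. Serum, plastic, trypsin and trypan blue are shared by both arms, and matched DMSO at 0.1% or less should do little.

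The methylated band needs more care. Neither lipid nor an unrelated duplex has an obvious route to methylating this promoter, but endpoint PCR can produce a band from a small minority of alleles or incomplete bisulfite conversion. Your standards check primer specificity, though not each sample's conversion. Losing p53 would also remove the induction without any methylation.

I would attribute most of the resistance and lost induction to p53, and expect control-transfected cells to behave much like the parentals. Since this design cannot measure that share, add a matched non-targeting Stealth duplex to answer your colleague, with a second p53 sequence if you want to exclude sequence-specific effects. The band probably follows the knockdown too, but quantify it by bisulfite sequencing, and do not infer from it that methylation caused the silencing.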